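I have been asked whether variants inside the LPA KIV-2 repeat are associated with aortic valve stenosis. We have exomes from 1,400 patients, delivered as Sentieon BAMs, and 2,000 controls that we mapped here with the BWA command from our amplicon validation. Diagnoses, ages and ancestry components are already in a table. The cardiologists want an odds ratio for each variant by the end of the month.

Most people would extract the repeat reads, realign them to one unit and start the regressions. But the first alignment decides which reads get extracted, and realignment cannot undo that choice. Although Sentieon reimplements BWA-MEM, this delivery could lose variants or import false ones from neighboring kringles, in patients only. That would look like association.

I will first regenerate paired FASTQ from the complete, name-grouped patient BAMs and remap genome-wide with our validated aligner, version, options and reference. Evidence on this effect is limited, so I will also compare a subset processed both ways.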